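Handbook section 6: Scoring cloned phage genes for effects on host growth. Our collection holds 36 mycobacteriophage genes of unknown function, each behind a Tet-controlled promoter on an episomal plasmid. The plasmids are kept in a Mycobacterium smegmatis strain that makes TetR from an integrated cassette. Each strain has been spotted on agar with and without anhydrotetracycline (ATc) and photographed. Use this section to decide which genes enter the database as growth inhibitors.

Scoring from the photographs alone could record real inhibitors as harmless. ATc may leave some repression in place, keeping protein below the amount that stops growth, even with extra inducer or less TetR.

1. Electroporate equal amounts of all 36 plasmids into one batch of TetR-free cells, where expression is unrepressed. Include empty vector, a known inhibitor and no DNA to establish baseline, sensitivity and background.
2. Transform the same preparations into TetR cells without ATc, because normal yields there exclude bad DNA.
3. Plate dilutions selectively. Divide each construct's colonies per microgram by empty vector's in the same host, which corrects for competence.
4. Repeat independently. Start with a cutoff near 0.01 and adjust for scatter, since harmless constructs can drop about tenfold and inhibitors usually drop a thousandfold or more.
5. Enter a gene as inhibitory if transformation or induction reproducibly says so, noting which.
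6. Enter "non-inhibitory at the expression achieved" only if both are negative and TetR-free colonies grow normally. Sequence their promoter and insert, because mutations can mimic a negative.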